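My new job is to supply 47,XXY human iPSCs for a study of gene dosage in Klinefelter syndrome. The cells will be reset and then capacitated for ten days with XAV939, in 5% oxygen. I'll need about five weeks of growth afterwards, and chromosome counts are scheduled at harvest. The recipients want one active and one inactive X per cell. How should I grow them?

The first worry would be unnoticed loss of the extra chromosome, but the scheduled counts will catch that.

The harder part is carrying a newly made state through many divisions. My instinct is to keep the conditions close to those that made it. Yet that is only an argument from resemblance, and what cells need to remain in a state may differ from what got them there. I need evidence about maintenance itself.

Instinct would pick XAF, which continues XAV939 alongside Activin A and FGF2. In capacitated female cells, however, this continued Wnt inhibition doesn't protect the inactive X. XIST is gone by about 50 days, while in E8 it persists. If XXY cells behave likewise, I'd hand over the right karyotype with reawakened genes, and their excess expression would be attributed to the syndrome. With no known cause and evidence from one XX line, I can only suspect this.

So I'll bank cells and take RNA and coverslips at the end of capacitation. Most of the batch will go into E8 on Geltrex with daily feeding, and a small share into XAF to test the choice. I'll run XIST qPCR every few passages, and combine H3K27me3 staining with XIST and XACT FISH at baseline, three weeks and harvest. XACT can stay on after fresh inactivation, so I'll call erosion only where both cloud and domain are missing. I'll hand over the earliest adequate harvest, once nascent RNA-FISH confirms silencing.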